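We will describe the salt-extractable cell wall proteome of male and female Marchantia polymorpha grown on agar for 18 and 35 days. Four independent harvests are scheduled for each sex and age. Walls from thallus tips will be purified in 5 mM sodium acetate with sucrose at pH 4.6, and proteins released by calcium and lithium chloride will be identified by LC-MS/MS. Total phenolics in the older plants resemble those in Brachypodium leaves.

Every homogenization buffer will receive 10 mM TCEP, 20 mM DTT and 1% PVPP, with the pH corrected to 4.6, before tissue is disrupted. Despite their grasslike phenolic totals, mature thalli can blacken with DTT as the sole reductant, compromising protein identification. TCEP functions at acidic pH and must be present initially, because the dark material persists through gel filtration. As the evidence is mainly visual and the dose has not been optimized, a 35-day preparation will be checked first. Full sampling will proceed once extracts are light brown and give distinct, reproducible electrophoretic bands.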